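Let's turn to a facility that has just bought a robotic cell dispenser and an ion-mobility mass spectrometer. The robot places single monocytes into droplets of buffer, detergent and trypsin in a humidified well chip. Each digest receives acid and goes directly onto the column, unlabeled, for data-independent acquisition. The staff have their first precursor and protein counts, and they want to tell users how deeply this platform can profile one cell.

If they quote those counts, they may sell the platform short, because a whole class of peptides is probably missing. Cysteines left to themselves stay bridged or become oxidized, and an ordinary search won't recognize those forms, however good the instrument.

In a bulk sample you would reduce and then alkylate. With one cell, every addition risks contamination, side reactions and loss, so people drop both. But you can keep reduction for no extra pipetting. Put dithiothreitol, DTT, in the master mix. It looks after the thiols during digestion, and the acid takes over afterward, because protonated thiols oxidize slowly. That can buy you something like twenty percent more precursors, and around half that gain in proteins.

Here is a starting recipe, which you should expect to tune. Make fresh 100 mM TEAB, pH 8.5, with 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. The second enzyme helps with missed cleavages, and we keep the detergent low because it builds up in the LC. Have the robot put each cell in one microliter, and hold it at 50 °C for two hours without letting it dry. Immediately add three microliters of 0.5% TFA to reach about pH 2. Keep the chip cold and inject from the well.

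Now, the software. You attached nothing to cysteine, so switch off fixed carbamidomethylation, including in any predicted library. Forget this and the recovered peptides stay invisible.

Labs have had mixed success, so test it yourselves. Put size-matched cells in 0, 0.5, 1 and 2 mM DTT on one chip, shuffle the injections, and search without match-between-runs or multi-cell references. Take the lowest dose where cysteine precursors level off without harming total identifications or cleavage. If they fade along the queue, check the pH and waiting time, and don't assume they survive long storage.

Finally, remember two exceptions. Peptides headed back to neutral or basic pH need alkylation, and work on native disulfides rules out DTT.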